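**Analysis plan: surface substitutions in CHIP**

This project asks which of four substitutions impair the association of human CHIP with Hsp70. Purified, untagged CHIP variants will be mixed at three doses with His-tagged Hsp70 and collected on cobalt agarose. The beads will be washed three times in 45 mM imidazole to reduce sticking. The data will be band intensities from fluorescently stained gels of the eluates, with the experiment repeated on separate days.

The amount of tagged protein surviving imidazole washes can depend on whether a partner is bound to it. A CHIP-to-Hsp70 ratio could therefore erase part of a real difference between variants. Whether this pair behaves that way is unknown and will be checked.

**Controls.** Hsp70 input, bead volume, washing and gel loading will be identical throughout. Every run will include Hsp70 alone and each CHIP dose without Hsp70. Every gel will carry standards of both proteins for conversion to pmol.

**Primary outcome.** At each dose, we will calculate (mutant recovered − mutant background) / (wild type recovered − wild-type background), taking backgrounds from the tubes lacking Hsp70. Hsp70 recovery will have its own panel.

**Normalization rule.** Division by recovered Hsp70 will be accepted only if recovery matches Hsp70 alone, within scatter, across days. Any consistent dependence on dose or variant will rule it out. We will compute both versions to show the denominator's influence.

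**Interpretation.** Outcomes will be considered semiquantitative. Defects will be retested using immobilized biotinylated CHIP, where their size may differ.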